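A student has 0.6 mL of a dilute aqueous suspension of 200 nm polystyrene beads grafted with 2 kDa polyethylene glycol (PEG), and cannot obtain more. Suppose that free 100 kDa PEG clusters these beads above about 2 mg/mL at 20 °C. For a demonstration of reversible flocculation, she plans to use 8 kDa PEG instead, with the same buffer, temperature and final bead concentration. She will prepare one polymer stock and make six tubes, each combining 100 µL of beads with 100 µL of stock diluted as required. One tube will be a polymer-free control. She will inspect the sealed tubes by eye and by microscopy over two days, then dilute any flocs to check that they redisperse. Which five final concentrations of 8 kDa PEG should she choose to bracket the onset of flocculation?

Free PEG clusters beads by depletion. Coils are excluded from the gap between two close beads, and the surrounding osmotic pressure pushes the beads together. For hard spheres, the attraction scales roughly as the number of coils per volume times the square of the coil radius. Going from 100 to 8 kDa gives 12.5 times as many coils per milligram, while the radius falls from about 17 nm to 4 nm, reducing its square about eighteenfold. These changes nearly cancel, predicting an onset near 3 mg/mL and tempting us to choose a narrow series around it.

But these beads have soft surfaces. A grafted 2 kDa layer is a few nanometers thick, which is small beside the large coil but comparable to the small one. Small coils can partly enter that layer, weakening their exclusion. Their attraction also acts over such a short distance that repulsion from the grafts, or from residual charge, can cancel much of it. We should therefore treat 3 mg/mL as a rough lower estimate. The real onset could be tens of milligrams per milliliter or more, depending on a grafting density we do not know. Since six tubes consume all the beads, a narrow series risks leaving her with no flocs and no fresh sample.

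Would going high create other problems? Bridging is unlikely, because free PEG has little tendency to stick to a PEG coating, and her dilution test checks for permanent aggregation. Changes in buffer, temperature and bead concentration are already excluded. Viscosity will slow collisions, perhaps tenfold at 150 mg/mL, but two days with microscopy should reveal small clusters unless the beads are extremely dilute. The twofold dilution on mixing means that this concentration needs a 300 mg/mL stock, which dissolves readily enough.

She should choose final concentrations of 2, 6, 17, 50 and 150 mg/mL, made from a 300 mg/mL stock in the same buffer. These roughly threefold steps trade precision for coverage. I am fairly confident that they will bracket the onset, though much less sure which pair will do so. Her one precaution should be to pipette the viscous stock slowly and mix thoroughly, so that the labeled concentrations are the ones the beads experience.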